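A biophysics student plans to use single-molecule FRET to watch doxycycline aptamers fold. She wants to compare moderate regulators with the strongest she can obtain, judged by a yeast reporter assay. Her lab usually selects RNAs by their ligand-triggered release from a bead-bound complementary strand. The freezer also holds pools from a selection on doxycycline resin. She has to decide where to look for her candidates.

Question 1. Why might her usual selection be insufficient?

Capture-SELEX is the richer source of switches and should remain her default. Even so, at least one doxycycline library contains a strong yeast regulator that capture never makes abundant. That RNA binds the capture strand poorly, probably because its docking sequence lies in a hairpin. A folding study could thus lose an especially interesting subject.

Question 2. Should she discard the resin pools if they barely switch in bulk?

No. One strong clone among many inactive ones hardly moves an average. She should presort the late pools for expression without drug and assay about 100 clones from each, with and without doxycycline.

Question 3. What would justify a fresh column selection?

She should load separate bead samples with equal labelled amounts of an efficient docker and a known aptamer with an internally paired docking sequence. Much poorer loading of the latter reveals a blind spot, without guaranteeing a hidden regulator. She should try a new column in that case, and otherwise scale up capture while screening the frozen pools.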